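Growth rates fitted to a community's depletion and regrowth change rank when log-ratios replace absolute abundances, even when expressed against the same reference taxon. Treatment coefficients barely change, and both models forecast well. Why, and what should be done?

The likeliest cause is that the log-ratio model omits total abundance. In generalised Lotka-Volterra, each interaction contributes a coefficient times a proportion times total load. Subtracting the reference taxon's equation leaves that load in place, but a compositional fit treats it as constant. During depletion and regrowth it is far from constant. Although load multiplies only the interactions, they can hold up fairly well while growth rates lose all agreement, possibly because the intercepts absorb the release from competition, differently for each taxon.

Subtracting a common reference rate cannot itself change ranks. Treatment terms can survive because they do not multiply load and abrupt effects are well identified, while compensating growth and interaction errors preserve forecasts.

I would check in this order:

- Divide total loads by their overall mean and take the variance. Near or above 1, distrust the log-ratio growth rates.
- Refit the log-ratio responses using absolute abundances as predictors, with matched scaling and ridge penalties. If the ranks return, missing load is responsible.
- Bootstrap whole replicates and vary the penalty. If ranks shuffle within either model, growth and interactions are poorly separated, and you need fewer interactions or denser sampling in early regrowth.
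- Vary the pseudocount and drop near-zero observations, since depleted samples can dominate log changes.

For biological interpretation, use the absolute model, provided the load measurements are reliable, and report rank intervals. With proportions alone, report forecasts, relative treatment effects and, more cautiously, strong relative interactions, but avoid ranking the intercepts or calling them intrinsic growth rates.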